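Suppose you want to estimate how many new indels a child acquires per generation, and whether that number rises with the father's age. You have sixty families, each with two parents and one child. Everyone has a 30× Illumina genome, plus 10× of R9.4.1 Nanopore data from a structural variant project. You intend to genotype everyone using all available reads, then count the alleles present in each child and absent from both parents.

Your mutation rate depends heavily on which reads enter the caller. True new indels are rare, so a false call in a child, or a missed allele in a parent, can easily inflate the count and obscure an age trend.

Here you should genotype from Illumina alone. A thin layer of Nanopore reads disagrees about the lengths of homopolymers and short repeats, and the network cannot reliably disregard it, even after training at these depths. Overall error can roughly triple, and indels, the very things you are counting, suffer most. Pooling would earn its place if Illumina were under about 15×, or if you had around 30× Nanopore and were pursuing SNPs or duplications.

Not every group sees the same behaviour, so check before counting. Take a truth genome the model never saw, thin it to your depths, and call it with each platform and with both. For indels, divide the joint value of 1 − F1 by that of the better single platform. Unless the answer is below one, keep the platforms apart.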